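Dear student,

When a test demands only a little activity, much can be lost before the result changes. Proteins associated with membrane rafts, for example, resist cold detergent whether their attachment is firm or feeble. Only on moderate warming does the feeble attachment give way while the firm one holds.

Immunologists face something similar. Chloroquine can leave dendritic cells with fewer molecules for showing antigen to T cells, yet a control with ready-made peptide looks normal, probably because so much peptide is offered. Each test is too easy to register partial damage. Now consider your project.

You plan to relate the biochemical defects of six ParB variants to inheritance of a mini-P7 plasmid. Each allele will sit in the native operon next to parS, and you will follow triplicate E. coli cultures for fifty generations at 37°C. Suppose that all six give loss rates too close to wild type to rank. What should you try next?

Inheritance may be another undemanding test. Your variants would be the loosely attached proteins, and the native gene arrangement your cold detergent or abundant peptide. You could end up dismissing activities that really contribute.

For P7 this is only a suspicion. In mini-F, though, genes beside the centromere do hide defects, and a constitutive promoter changes little. Supplying them separately turns effects of sixfold or less into hundreds- to thousandfold effects. Nobody knows why, and simply aiming for native protein levels can shrink the differences.

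Move each whole operon to a compatible low-copy vector, and follow a parS plasmid stripped of partition and killing genes. Tune expression until wild type stabilizes it fully, with empty vector marking maximum loss. Select only for the supplier and sample early. Report both arrangements; if P7 behaves like F, the alleles should now spread apart.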